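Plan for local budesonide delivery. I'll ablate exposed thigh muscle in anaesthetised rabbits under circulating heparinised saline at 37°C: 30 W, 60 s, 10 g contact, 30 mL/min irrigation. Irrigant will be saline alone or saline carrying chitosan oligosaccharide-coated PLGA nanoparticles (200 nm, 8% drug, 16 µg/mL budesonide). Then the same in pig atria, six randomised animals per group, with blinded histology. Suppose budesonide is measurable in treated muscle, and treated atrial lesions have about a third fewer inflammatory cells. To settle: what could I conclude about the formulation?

I could conclude that the formulation delivers budesonide to tissue during irrigated ablation and that, compared with saline, it reduces inflammatory cell infiltration in pig atrial lesions by about a third at the time sampled. This assumes the difference is clear against the variation between animals, with six per group as the sample size.

The rabbit measurement shows that drug carried in the irrigant reaches the muscle and some stays there despite the circulating bath. The pig experiment shows an effect in the intended tissue, and randomisation and blinding make biased allocation or scoring an unlikely explanation. Less infiltration is also what a potent glucocorticoid should produce.

Could the particles alter impedance at the tip, so that treated animals simply receive a milder burn? They would have to change the irrigant's conductivity appreciably. At 8% loading, 16 µg/mL budesonide corresponds to 200 µg/mL of particles, which is 0.02% by weight and a similar fraction by volume. The current is carried by the 9 mg/mL of sodium chloride, about 154 mM, which is the same in both groups. So little polymer should change conductivity by well under 1%, as a rough estimate, and the charge on the chitosan coating adds almost nothing against that much salt. By comparison, deliberately changing lesion size through the irrigant takes something like halving its salt concentration. Viscosity and cooling will also be essentially those of saline. With power, duration, contact force and flow matched, both groups receive equivalent ablations, and altered heating is not a credible explanation for a one-third reduction.

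Each 60-second application uses 30 mL of irrigant and therefore supplies 480 µg of budesonide, of which only part will be retained. The result would support this formulation as a workable way to deliver the drug through the catheter and dampen inflammation in the resulting lesion.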